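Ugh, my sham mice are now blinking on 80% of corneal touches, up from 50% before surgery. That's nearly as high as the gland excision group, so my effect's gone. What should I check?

My best bet is that the stimulus now feels stronger, through a change in technique or repeated testing, pushing both groups toward ceiling. Your effect may still be there.

The quickest check is to test a few unoperated mice alongside the shams, blinded, with some approaches that stop just short of the eye.

1. If unoperated mice also score high, suspect the filament or tester. Check the force on an analytical balance, since nylon changes with humidity and wear, and return to the baseline tester, restraint and time of day.

2. If shams blink without contact, they're anticipating it. Rehabituate for two or three days, approach from the side clear of the whiskers, and leave 30 to 60 seconds between touches.

3. If only operated mice score high, and only on contact, suspect the surgery. Incision tenderness or corneal drying under anesthesia usually settles, so retest at two weeks and lubricate both eyes during future surgeries. Check fluorescein staining and tear volume too, as persistently low tears suggest duct or nerve damage.

Next session, use three or four forces, including one that gives about 20 to 30% blinking in unoperated mice, to leave room for a difference. If the groups still overlap, confirm that excision reduced tearing, then compare spontaneous squinting or eye wipes after hypertonic saline.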